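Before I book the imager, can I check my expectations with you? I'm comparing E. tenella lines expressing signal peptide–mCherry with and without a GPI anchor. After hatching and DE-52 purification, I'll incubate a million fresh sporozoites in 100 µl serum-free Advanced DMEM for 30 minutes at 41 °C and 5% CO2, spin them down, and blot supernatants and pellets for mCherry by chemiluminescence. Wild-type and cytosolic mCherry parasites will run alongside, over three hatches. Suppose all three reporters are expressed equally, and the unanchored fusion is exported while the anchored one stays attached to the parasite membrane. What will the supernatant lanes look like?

Let's start with what the blot sees. The antibody detects any mCherry left in the liquid after the spin, whether it was secreted, spilled from broken cells or carried over in stray sporozoites.

So could rupture fool us? If there were no export at all, we'd expect similarly faint or blank supernatants from the unanchored and cytosolic lines, since expression is equal. To mimic secretion, the unanchored line would have to break substantially more often across the hatches. Fresh sporozoites spending 30 minutes in medium at their host's body temperature should mostly stay intact, and purification removes much of the earlier debris. A long exposure might reveal a little leakage, but our cytosolic lane measures exactly that.

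Could we miss real export? Some unanchored protein may have left before hatching and been washed away, so we only collect what emerges during the incubation. Still, a million sporozoites in 100 µl is a concentrated suspension, chemiluminescence is sensitive, and continued export should give us a band. The anchored line might also shed a little membrane, but with the anchor holding as you've supposed, we'd expect a trace at most.

So we should see a clear band in the unanchored signal peptide–mCherry supernatant, at roughly 27–30 kDa. The GPI-anchored and cytosolic supernatants should be blank or much fainter, and wild type should have no specific band. All three reporter pellets should be positive, with the unanchored one possibly weaker because it has exported some of its protein. We can book the imager and compare equal parasite equivalents at the same exposure.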